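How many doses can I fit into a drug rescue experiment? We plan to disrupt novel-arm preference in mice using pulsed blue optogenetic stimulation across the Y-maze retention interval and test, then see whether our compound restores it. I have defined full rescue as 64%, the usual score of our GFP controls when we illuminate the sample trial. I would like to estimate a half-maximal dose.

Check that rescue target before choosing doses. Your 64% belongs to sample-trial illumination. Light spanning the interval and test can itself leave GFP mice near 50%, perhaps by distracting them. Even a drug that completely reversed the opsin's effect could then give a flat curve.

Assume a ceiling of 50–55% until you have run vehicle-treated GFP mice with the intended lighting. That check matters because support for this effect is limited. If they clearly exceed chance, use their mean as full rescue. Otherwise, switch assays, perhaps to rewarded T-maze alternation.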